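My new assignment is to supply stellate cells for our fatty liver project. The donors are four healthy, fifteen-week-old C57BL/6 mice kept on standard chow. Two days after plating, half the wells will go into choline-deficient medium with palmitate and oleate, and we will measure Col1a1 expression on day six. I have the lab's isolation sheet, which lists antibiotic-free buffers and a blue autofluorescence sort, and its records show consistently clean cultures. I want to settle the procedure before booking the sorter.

The usual approach relies on sterile solutions and careful hands, and its weakness is that neither stops bacteria already inside the organ. That matters when mice have spent weeks eating a choline-deficient, amino acid-defined, high-fat diet. Their preparations can be contaminated time after time, probably from the gut, and need penicillin, streptomycin and gentamicin in all buffers starting at digestion. Those fibrotic livers also release easily damaged, droplet-heavy cells that shine green and seem to be stellate, which a blue gate alone may mix with quiescent cells.

My donors, though, are healthy and eat chow. The choline withdrawal and fat loading happen in a dish, after isolation, where there is no gut for bacteria to come from. The lab's sheet fits this job, and I will follow it.

1. I will filter the buffers as written, without adding antibiotics, and set up sterile tubing and instruments.
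2. I will perfuse with EGTA and then with our normal enzyme mix. These livers have no scar tissue that would call for doubling it.
3. I will mince the tissue, complete the digestion at 37°C, strain and wash the suspension, and recover the stellate layer from Nycodenz.
4. I will sort on blue emission under the 405 nm laser, which is the expected signal from quiescent cells. I have no hypertrophied population to collect with a second gate.
5. I will count live cells in a chamber, plate them that afternoon in our regular medium, and stain a spare well for desmin.
6. On day two, I will divide each mouse's wells between the treatment medium and a choline-replete vehicle control. I will look at them daily as always, then collect RNA on day six and compare Col1a1 within each donor.

If a well clouds over, I will check my handling and the fatty acid stocks first. I can book our standard sorter session.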